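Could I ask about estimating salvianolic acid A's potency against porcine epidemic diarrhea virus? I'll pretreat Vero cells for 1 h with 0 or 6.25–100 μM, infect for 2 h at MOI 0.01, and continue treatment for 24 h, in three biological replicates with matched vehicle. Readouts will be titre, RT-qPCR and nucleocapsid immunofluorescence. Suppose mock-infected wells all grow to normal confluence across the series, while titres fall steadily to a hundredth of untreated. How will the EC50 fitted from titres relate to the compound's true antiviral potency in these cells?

The first thing I look at is the mock-infected series, because virus yield depends on healthy cells, and a polyphenol at up to 100 μM could conceivably lower titres just by harming them. For that to explain your result, though, the harm would have to be substantial. A hundredfold drop through cell loss would mean losing most of the monolayer, and metabolic damage severe enough to do the same should slow growth or visibly change the cells. Your uninfected wells reach normal confluence at every dose, including the highest. Confluence could miss mild stress, but that is a poor explanation for losing 99% of the yield, and the EC50 lies at a lower dose where stress is less likely still.

So I would take the fitted EC50 as a fair estimate of real antiviral potency in Vero cells, under this pretreatment schedule, MOI and 24 h endpoint, with no reason to think toxicity has made it look better than it is.

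For the fit, I'd express titres as a percentage of matched vehicle and plot them against log concentration, remembering that 50% inhibition is only a 0.3 log drop. If 6.25 μM already cuts yield by more than half, add lower doses to bracket the value. Report it with a confidence interval from the three replicates. Viral RNA and nucleocapsid-positive cells should fall alongside titre, although their EC50 values need not match exactly.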